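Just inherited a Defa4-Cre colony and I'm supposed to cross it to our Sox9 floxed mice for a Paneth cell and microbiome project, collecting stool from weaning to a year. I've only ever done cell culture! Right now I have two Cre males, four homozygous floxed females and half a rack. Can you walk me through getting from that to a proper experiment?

You need two generations to get experimental mice, so allow five to six months for the first ones and about 20 months overall. Book handling training and check that your animal protocol covers the cross and aging.

1. Genotype all six mice and check their ages. Breed promptly, as female fertility falls after about six months.

2. Set up two trios, each with one male and two females. Gestation is about 19 days, with six to eight pups per litter. Ear punch for genotyping at two weeks, then wean and separate sexes at three.

3. Keep Cre-positive flox/+ offspring, about half the pups if the fathers are heterozygous. Get a flox/flox male now too, so you can breed young floxed females.

4. At eight weeks, cross Cre-positive flox/+ mice to flox/flox mates. A quarter of pups will be knockouts (Cre-positive flox/flox) and a quarter your controls (Cre-negative flox/flox). Include a deleted-allele PCR on ear DNA to catch germline recombination.

5. Validate before committing to a year. Stain ileum from three mice per genotype at eight weeks for SOX9 and lysozyme. Defa4-Cre acts mainly in cells already becoming Paneth cells, so they may persist, unlike with deletion throughout the epithelium. Neighboring stem cells should retain SOX9. Repeat in three extra mice per genotype at six months and in your cohort at a year, adding MUC2 for goblet cells and colon for comparison. When this driver deletes Atoh1, loss extends with age to other small intestinal secretory cells, sparing the colon. Sox9 may behave differently, but if whole crypts lose it, you can't attribute late microbiome changes to Paneth cells alone.

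6. Plan housing around the microbiome. Cagemates eat each other's feces, making the cage your replicate. I'd wean by sex and genotype into six cages of three per genotype, half of each sex, drawing on several litters. Those 36 mice take roughly 80 to 100 pups, with about 25 more for validation, and 12 study cages plus validation mice, breeders and weanlings should fit half a typical rack. Add mixed-genotype cages if you want to test whether differences survive sharing microbes.

7. Collect at weaning, six weeks, eight weeks and then monthly. Put each mouse in a clean empty container at the same time of day, freeze two pellets on dry ice and store at -80°C. Record weight too.

Keep diet, bedding and water constant, and extract DNA in randomized batches with blanks. At the end, save ileal contents and tissue, because stool can miss local Paneth cell effects.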